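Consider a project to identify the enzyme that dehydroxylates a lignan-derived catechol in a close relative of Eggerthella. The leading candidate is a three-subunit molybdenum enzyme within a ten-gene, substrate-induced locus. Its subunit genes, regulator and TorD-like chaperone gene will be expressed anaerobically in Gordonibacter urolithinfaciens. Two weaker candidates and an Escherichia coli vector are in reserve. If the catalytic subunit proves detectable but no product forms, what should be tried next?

A negative result from part of a system tests the choice of parts as well as the hypothesis. When that choice rests on predicted functions, it inherits every blind spot of the predictions, and the missing piece may be one that seemed to have no bearing on the reaction.

In this project, several induced genes never enter the host. Protein without product suggests that the enzyme is immature or short of electrons, so turning to the weaker candidates could mean abandoning the right one. E. coli is an unpromising escape, as related constructs that work in Gordonibacter fail there.

The diagnosis is unproven for this organism, and detailed evidence comes from just one locus, that of Eggerthella dopamine dehydroxylase. There the chaperone alone is insufficient. Activity in Gordonibacter also requires two membrane ferredoxins, a helicase-domain protein and a hypothetical protein, whereas the predicted membrane anchor is optional.

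Keep the host and the candidate, and enlarge the insert to all ten co-induced genes under their native regulation. Take them from this same locus, because another cluster's accessory genes may not serve. Assay the large construct, the small one and empty vector together by LC–MS/MS. If omitted partners are the explanation, only the complete locus should give product.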